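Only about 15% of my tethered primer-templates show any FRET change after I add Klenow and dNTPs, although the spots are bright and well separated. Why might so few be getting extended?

They may be extending without showing it, since FRET only changes if synthesis alters the dye separation. Run the same reaction in a tube, in imaging buffer, and check the primer on a denaturing gel.

If it extends, image that product. Unchanged FRET means you should move the dyes to span the template being copied. A clear shift points to the surface, so use fresh PEG slides, 0.1 mg/ml BSA and a longer tether, and record during injection to catch fast events.

If it doesn't extend, try fresh enzyme at 20 to 50 nM with 100 µM dNTPs and 10 mM magnesium, preferably exo-minus Klenow to protect the primer. Failing that, reanneal and check that no dye or biotin crowds the primer's 3′ end.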